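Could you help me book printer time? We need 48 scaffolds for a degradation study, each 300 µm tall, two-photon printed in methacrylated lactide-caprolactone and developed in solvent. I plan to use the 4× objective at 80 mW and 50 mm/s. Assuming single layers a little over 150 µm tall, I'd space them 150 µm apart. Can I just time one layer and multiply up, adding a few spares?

Before you multiply, look at where the layer count comes from. You are using the full extent of one slice as the distance over which it can bond to the next. That is risky whenever the outskirts of a slice may be weaker than its interior and the whole must then survive a solvent.

In your resin, strong crosslinking is probably confined to the voxel cores. At 150 µm, expect scaffolds that are undersized, warped or absent before degradation even begins. Spares would share the defect, and your booking would cover far too few layers.

The spacing that holds in this system is around 30 µm, a fifth of your figure. You can't buy wider spacing with extra power, and the limit is the same from 50 to 200 mm/s, which makes speed the place to economise.

Book a calibration session first. Print 300 µm blocks at 10–100 µm spacing and several speeds, develop them normally, and inspect them in side view. A good candidate is 30 µm, 80 mW and 150 mm/s, with lines 2 µm apart. Then time one complete scaffold at the widest dependable spacing, compare it before and after development, and base the booking on that.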